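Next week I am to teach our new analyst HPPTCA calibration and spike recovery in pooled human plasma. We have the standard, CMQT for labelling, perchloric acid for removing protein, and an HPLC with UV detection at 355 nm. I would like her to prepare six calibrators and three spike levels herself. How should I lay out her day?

I need to build the day around a five-hour wait. First thing, she will reduce the calibrators and spiked plasma, label them with CMQT for five minutes at pH 7.4, and add the acid. Every tube then stands at room temperature for five hours before she centrifuges and injects.

She will probably expect the acid to stop the reaction, so I must explain that the HPPTCA peak keeps rising throughout that wait. Spikes injected early against finished calibrators would show poor recovery however well she pipetted. Calibrators injected early would inflate the later recoveries. Cysteine would give her no warning, because its peak hardly moves.

Can I promise her this will work? I can rely on the timing in human plasma at room temperature, and on the finished derivative lasting at least 48 hours. Spinning first and holding only the supernatant is merely worth a try. The peak seems to develop there too, at an uncertain rate, so we would have to split a spiked sample and reject the shortcut if it fell below the standard preparation by more than normal assay variation.

Her timetable will say acid at ten and centrifuge at three.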